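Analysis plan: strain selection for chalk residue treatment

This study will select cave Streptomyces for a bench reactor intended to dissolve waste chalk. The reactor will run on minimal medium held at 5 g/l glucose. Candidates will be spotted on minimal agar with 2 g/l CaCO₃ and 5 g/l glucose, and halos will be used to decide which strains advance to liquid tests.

Selection will use the glucose plates as proposed. Each candidate will be spotted in duplicate and assessed against uninoculated agar after 4 weeks at 28°C. The primary outcome will be a visible halo, with growth recorded as its own variable.

A sugar-free primary plate would be needed if the aim were to discover which strains can dissolve carbonate at all. Glucose shuts down clearing in many cave Streptomyces on minimal agar, so such a survey can overlook most of its targets when all plates contain it. Here, however, the reactor will be held at 5 g/l glucose. A strain that clears only in the absence of sugar fails the operating requirement, and excluding it is the correct result. Additional sugar-free plates would not change the selection.

Strains that grow without halos will be reported as negative in the presence of glucose. Those with failed growth or conflicting duplicates will be spotted again. All strains with halos at both spots will advance to liquid tests with the chalk residue.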